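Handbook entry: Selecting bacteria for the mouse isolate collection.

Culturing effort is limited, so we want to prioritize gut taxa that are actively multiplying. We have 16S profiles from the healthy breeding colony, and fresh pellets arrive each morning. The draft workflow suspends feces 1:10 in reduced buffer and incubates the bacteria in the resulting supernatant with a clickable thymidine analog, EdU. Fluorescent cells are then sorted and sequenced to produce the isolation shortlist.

A shortlist from that draft would mostly rank background, because diluted supernatant alone gives essentially no labeling.

1. Mix the supernatant 1:1 with reduced, hemin-containing brain heart infusion broth, since supernatant alone probably cannot sustain replication.
2. Incubate anaerobically with 20 µM EdU at 37°C for three hours, because shorter pulses weaken labeling.
3. Before sorting, confirm that labeling exceeds a clicked no-EdU control and approaches a pure-broth control, as the recipe has had limited testing.
4. Rank taxa by replication potential, because added broth means the signal cannot establish replication inside the mouse.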